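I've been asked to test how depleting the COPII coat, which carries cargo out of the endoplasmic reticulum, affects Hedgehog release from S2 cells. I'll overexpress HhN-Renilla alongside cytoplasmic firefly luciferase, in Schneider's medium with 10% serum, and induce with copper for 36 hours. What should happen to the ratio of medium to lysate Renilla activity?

Anyone would worry about sick cells leaking reporter, but the firefly enzyme will show me that.

I also notice heavy production on an ordinary diet, where a scarce ingredient can cap output and pass for a defect in the machinery. For that to happen, the product has to need the ingredient. Full-length Hedgehog does: it uses cholesterol to cleave itself, fly cells make none, and leftover precursor lingers inside, lowering apparent secretion.

My construct, though, is HhN. It lacks the self-cleaving domain and never acquires cholesterol, so there is no precursor waiting for any. Extra cholesterol improves processing and release of the full-length fusion but doesn't increase HhN secretion.

I'll keep the usual medium, harvest at 36 hours, and compare each ratio with that of cells given control RNA. I expect the ratio to fall, because HhN depends on COPII for export.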